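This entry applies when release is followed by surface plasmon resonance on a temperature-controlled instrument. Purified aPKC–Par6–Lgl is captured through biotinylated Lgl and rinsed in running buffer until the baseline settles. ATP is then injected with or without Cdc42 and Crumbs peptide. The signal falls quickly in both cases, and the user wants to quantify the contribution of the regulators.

**Likely cause.** Like washed beads, a rinsed chip probably carries mostly nucleotide-free kinase. ATP can then bind, drive phosphorylation and release it without the slow ADP departure that the regulators appear to promote. Faster data collection cannot recover a step that is missing.

**Remedy.** Equilibrate freshly captured complex in 20 mM Tris pH 7.4, 150 mM NaCl, 10 mM MgCl2 and 10 µM ADP, trying 10–15 minutes. Keep ADP in the running buffer and injections so that the flow does not empty the pocket again. At 16 °C, inject 100 µM ATP together with 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide. Record for 15 minutes, subtract the reference channel, and compare initial slopes with ATP alone, normalized to the starting kinase signal. Inject regulators without ATP too, since their binding adds mass.

**Check.** These conditions come from beads, where occupancy was inferred, and need validating on a chip. ADP should flatten the ATP-only trace, and regulators should restore the decline. If an early plunge survives, extend loading or increase ADP.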